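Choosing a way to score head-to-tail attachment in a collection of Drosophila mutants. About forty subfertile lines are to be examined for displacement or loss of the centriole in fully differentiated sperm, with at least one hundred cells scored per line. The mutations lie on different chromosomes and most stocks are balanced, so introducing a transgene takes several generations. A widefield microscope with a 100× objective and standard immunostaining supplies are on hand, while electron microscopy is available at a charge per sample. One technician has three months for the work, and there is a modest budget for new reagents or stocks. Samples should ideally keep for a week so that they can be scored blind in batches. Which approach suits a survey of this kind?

I would screen all forty lines with DAPI, phase contrast and a fluorescent secondary alone. Most goat and donkey IgG conjugates bind at or beside the mature fly sperm centriole, giving a landmark without a transgene. Test yours on wild type first. The binding target is unknown, so a missing or shifted dot needs confirmation.

Hold unbalanced mutant males away from females for three days, gently squash their seminal vesicles on poly-lysine slides, freeze in liquid nitrogen and fix in cold methanol for five minutes. Block in 1% BSA, stain overnight at 4°C, wash and mount in antifade. Sealed slides keep a week at 4°C in the dark. Score 30 sperm from each of five males as aligned, kinked, displaced, detached or lacking the dot, with coded wild type in every batch. If vesicles are empty, examine the testis, where immature cells may normally lack the dot.

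Cross Poc1B-GFP into the best hits by week five, since most other markers, including Ana1, are lost from mature sperm. Reserve electron microscopy for two or three lines.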